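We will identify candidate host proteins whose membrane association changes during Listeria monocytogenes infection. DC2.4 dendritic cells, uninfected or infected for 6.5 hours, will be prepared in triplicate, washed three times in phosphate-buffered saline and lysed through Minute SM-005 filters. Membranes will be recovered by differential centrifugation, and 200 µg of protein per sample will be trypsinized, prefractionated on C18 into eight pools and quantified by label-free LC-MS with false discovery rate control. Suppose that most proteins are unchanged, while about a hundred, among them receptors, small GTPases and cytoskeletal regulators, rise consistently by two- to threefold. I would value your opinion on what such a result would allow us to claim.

One consideration is how much of the fixed 200 µg is bacterial. At roughly 0.1 pg of protein per bacterium, 10 to 100 bacteria contribute 1 to 10 pg per cell, against perhaps 20 to 40 pg of host membrane-fraction protein. Many will be removed in the early spins. Any remainder would dilute host proteins together, which normalising on host proteins corrects, and could not selectively double a hundred of them. Including Listeria sequences in the search will show the actual contribution.

Timing matters more for interpretation. Recruitment takes seconds to minutes, whereas induced synthesis takes a few hours, so 6.5 hours accommodates both. A twofold rise could reflect more total protein, or a shift from 10% to 20% membrane-bound. Either increases the amount at membranes, so this limits the mechanism claimed without invalidating the candidates.

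Finally, these fractions are enriched rather than pure. Infection-induced actin structures and phagosomes may co-sediment, plausibly accounting for some cytoskeletal hits. A wholesale change in recovery is unlikely, however, because it would move entire organelle marker sets, whereas most proteins are unchanged.

The result would therefore support the intended claim: about a hundred candidate host proteins are two- to threefold more abundant in the membrane-enriched fraction after infection. It would not yet establish translocation, a particular destination membrane or a role in infection. Comparing whole-cell and cytosolic abundance, then imaging the leading candidates, would separate recruitment from induction and co-sedimentation.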